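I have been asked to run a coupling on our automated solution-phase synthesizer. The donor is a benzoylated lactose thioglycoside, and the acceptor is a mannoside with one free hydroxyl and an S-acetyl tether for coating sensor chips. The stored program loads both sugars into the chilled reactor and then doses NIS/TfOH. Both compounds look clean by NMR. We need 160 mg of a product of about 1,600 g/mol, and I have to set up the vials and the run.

The stored sequence worries me because that tether is a thioester. A promoter chosen for its attraction to sulfur would meet two sulfur compounds at once, and I could get almost no trisaccharide. I need to reorder the program so that the donor uses up the promoter before any acceptor is delivered. That can bring the yield back to around 70%.

I will use p-toluenesulfenyl chloride (p-TolSCl) with AgOTf, counting equivalents against the donor.

1. I load only the donor, at 0.1 M in dry dichloromethane, over activated 4 Å sieves. It stirs for 30 minutes before cooling to −78 °C.
2. I deliver 3 equivalents of AgOTf in 1:1 ether/dichloromethane into the liquid and allow five minutes.
3. I inject 1.0 equivalent of p-TolSCl, by microsyringe if the pump is imprecise, since any surplus would await the acceptor. The color should vanish in seconds.
4. I program a pause for TLC, expecting no donor within ten minutes. Lingering donor or color means checking the reagents first.
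5. Only then do I feed 0.9 equivalent of acceptor in dichloromethane slowly along the cold wall.
6. I ramp to −20 °C over an hour, quench with diisopropylethylamine once the acceptor is gone, and filter through Celite.

At a cautious 50% yield, I need 160/(1,600 × 0.5) = 0.20 mmol of acceptor and so 0.22 mmol of donor. A small pilot will give me a better figure. Since the acceptor could vanish without coupling, I will check the product mass and the S-acetyl NMR signals near 2.3 ppm (proton) and 195 ppm (carbon).

The evidence here is narrow, and attack on the thioester is only inferred. If my activated donor cannot survive the pause, I will consider an imidate donor or install the sulfur afterward.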